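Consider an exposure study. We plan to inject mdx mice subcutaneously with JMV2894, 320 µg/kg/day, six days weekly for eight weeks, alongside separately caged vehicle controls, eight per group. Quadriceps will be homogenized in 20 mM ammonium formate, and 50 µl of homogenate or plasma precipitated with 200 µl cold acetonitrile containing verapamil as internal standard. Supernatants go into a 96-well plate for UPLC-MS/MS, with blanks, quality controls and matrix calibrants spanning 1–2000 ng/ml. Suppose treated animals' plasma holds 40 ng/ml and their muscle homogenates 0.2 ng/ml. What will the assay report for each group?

Let's put both values on the calibration range. Plasma at 40 ng/ml sits comfortably inside it, while homogenate at 0.2 ng/ml is fivefold below the lowest standard. Precipitation dilutes the samples fivefold, but we treat the matrix calibrants identically, so that cancels.

Could contamination give us false exposure? It would have to add about 0.8 ng/ml to treated muscle or 1 ng/ml to a control. Carryover from a 40 ng/ml sample would therefore need to reach about 2%, well above what we expect from a working method. The top standard could do it with only 0.05%, but a blank injected after it would show us. Separate cages limit transfer between animals, and extracted blanks would reveal contaminated reagents, so we have little reason to expect false positives.

We should therefore get about 40 ng/ml for treated plasma, with treated muscle reported as below the quantification limit of 1 ng/ml, even if a small peak is visible. Vehicle plasma and muscle should both be below that limit, with no drug peak expected. This demonstrates systemic exposure at the sampling time. For muscle, we can say only that the homogenate holds less than 1 ng/ml, which doesn't establish that the drug is absent.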